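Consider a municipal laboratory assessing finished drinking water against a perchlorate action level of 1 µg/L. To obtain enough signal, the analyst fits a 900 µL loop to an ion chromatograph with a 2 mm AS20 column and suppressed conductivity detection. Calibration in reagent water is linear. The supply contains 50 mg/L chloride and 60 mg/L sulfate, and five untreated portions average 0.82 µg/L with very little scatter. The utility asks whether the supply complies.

Measure recovery at the action level, in comparable water and at the same injection volume, before declaring compliance. Ordinary anion concentrations create a tail on which perchlorate integrates poorly, so results near 1 µg/L may fall short by 30–50%. Low scatter says nothing about this bias, and using peak height does not cure it.

Spike perchlorate-free water of similar composition at 1 and 5 µg/L, and test several volumes. Recovery equals the spike's response divided by that of an equal reagent-water standard. It generally declines with larger injections and lower concentrations, although evidence across laboratories is mixed and each should verify its own system. Divide the sample reading by the low-level recovery. Here, any recovery below 82% indicates a probable exceedance, to be confirmed by matrix-matched calibration or mass spectrometry.

For routine work, choose a sufficiently sensitive volume that recovers 85–115%. If none does, remove the anions with barium/silver/hydrogen-form cartridges, carrying blanks and low spikes through them. A reporting limit below about 1.5 µg/L after cleanup needs its own validation.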